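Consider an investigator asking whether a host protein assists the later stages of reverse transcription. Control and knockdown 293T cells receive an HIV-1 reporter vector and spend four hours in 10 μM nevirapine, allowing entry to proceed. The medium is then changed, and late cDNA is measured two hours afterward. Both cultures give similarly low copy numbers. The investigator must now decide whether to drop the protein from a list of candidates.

A comparison of synthesis rates is informative only if the control cells are synthesizing. After a long, concentrated nevirapine exposure, cDNA may barely increase for hours despite fresh medium, and late products suffer most. Two low values may thus reflect a shared, persisting block. The protein should remain a candidate.

The remedy is to establish recovery in each cell population. Untreated, transiently treated and permanently treated cultures receive identical medium changes. Early and late products are quantified at drug removal, at hourly intervals and a day later, all relative to one untreated control sample. Recovery counts as prompt when the transiently treated curve quickly separates from the permanently treated curve and approaches the initial slope of its untreated counterpart. A calculated correction for particle decay cannot replace this measurement, since it may still predict too much DNA.

Slow recovery is documented only narrowly, and lower doses, shorter exposures or repeated washes may lessen it. If it persists, the protein's role is better judged from full time courses without the drug.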